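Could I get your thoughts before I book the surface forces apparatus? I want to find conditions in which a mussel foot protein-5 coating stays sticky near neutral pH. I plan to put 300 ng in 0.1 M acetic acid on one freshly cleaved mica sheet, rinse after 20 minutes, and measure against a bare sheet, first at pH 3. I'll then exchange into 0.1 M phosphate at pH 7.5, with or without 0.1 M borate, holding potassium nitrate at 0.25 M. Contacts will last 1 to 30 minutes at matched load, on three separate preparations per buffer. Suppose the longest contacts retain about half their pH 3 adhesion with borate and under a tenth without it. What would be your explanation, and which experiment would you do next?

My starting point is Dopa, whose catechol binds mica at pH 3 but oxidises to a poorly adhesive quinone at pH 7.5. Borate forms a reversible catechol ester that resists oxidation. Under load, mica could gradually displace the borate, which would favour long contacts.

If that explanation proved wrong despite tidy controls, where would I have been misled? The phosphate comparison cannot reveal whether borate itself changes the forces between the sheets. But it would have to supply roughly 40% of the pH 3 adhesion. With a pKa near 9.2, it is mostly neutral boric acid here, and the small anionic fraction has little attraction to negatively charged mica. It also barely changes an ionic strength already near 0.5 M, so I think this is very unlikely.

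Could borate instead crosslink protein transferred between the sheets? With one coated surface and a large borate excess favouring singly bound catechols, I doubt that bridging contributes much.

I would therefore conclude that borate protects Dopa from oxidation while releasing enough of it to bind mica, and I would book the instrument. Next, I would hold separated films at pH 7.5 for equal times with or without borate, then rinse both into borate-free pH 3 buffer and measure again. Acid releases borate but does not itself reverse oxidation. I expect the protected film to recover most of its original adhesion and the unprotected one to stay weak, showing that borate preserved the protein's stickiness.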